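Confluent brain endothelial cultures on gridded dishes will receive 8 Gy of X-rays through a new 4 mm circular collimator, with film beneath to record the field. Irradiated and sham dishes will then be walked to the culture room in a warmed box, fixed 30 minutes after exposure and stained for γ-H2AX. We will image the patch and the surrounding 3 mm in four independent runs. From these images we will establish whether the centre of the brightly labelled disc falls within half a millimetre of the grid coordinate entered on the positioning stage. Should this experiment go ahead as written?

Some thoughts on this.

Your readout is the position of a disc's centre, so what matters is anything that could hide the disc or push it sideways. At 8 Gy and 30 minutes, γ-H2AX should be near its peak and far above background. Confluence keeps replication-associated staining low, and the shams share the trip in the warmed box, so handling is accounted for.

The cells around the patch aren't a perfectly unexposed comparison, since they receive scatter and possibly bystander signals through junctions or medium. Scatter and junctional spread should soften the edge roughly evenly, though, leaving the centre in place. Carrying the dishes could move medium in one direction, but any response to diluted signals should be faint beside a direct 8 Gy. If the dishes have glass bottoms, the cells may receive a different dose from the film, but that would change brightness across the whole disc without displacing it.

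Could the cells themselves move relative to the grid? A confluent monolayer should shift by tens of micrometres at most in half an hour, against your tolerance of 500. Nuclear spacing is similarly small, and imaging 3 mm beyond the patch gives you the whole boundary to fit. A tilted collimator or an error in registering the stage to the grid could shift the disc, but that is the targeting error you want to measure. The film gives a separate record of field shape, and four independent runs should give a reasonable first view of consistent offset versus setup variation.

I'm confident this design can answer your question. Go ahead as written.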